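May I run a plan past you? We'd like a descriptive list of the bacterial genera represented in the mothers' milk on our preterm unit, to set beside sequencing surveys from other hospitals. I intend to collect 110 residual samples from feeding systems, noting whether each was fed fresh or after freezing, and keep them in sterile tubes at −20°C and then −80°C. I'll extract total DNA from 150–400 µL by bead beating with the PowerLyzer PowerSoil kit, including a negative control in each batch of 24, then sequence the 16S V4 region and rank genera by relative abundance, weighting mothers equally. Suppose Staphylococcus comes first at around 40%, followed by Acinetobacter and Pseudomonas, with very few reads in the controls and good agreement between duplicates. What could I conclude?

Freezing, thawing and time in storage can kill bacteria while leaving amplifiable DNA, and bead beating recovers DNA from living and dead cells alike. Dead cells could therefore contribute appreciably. That would matter for a claim about viable dose, but the aim is to list the genera represented, and other sequencing surveys count dead cells too. It does not undermine this comparison.

The kit, water and tubes can contribute DNA, and Acinetobacter and Pseudomonas are familiar reagent contaminants. To reach second and third place, however, that background would have to rival the template in the milk, and it should then amplify conspicuously in the blanks. Nearly empty controls in every batch make this unlikely. Bead beating also limits the under-recovery of tough cells such as staphylococci.

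Pumps, bottles, refrigeration, any fortifier and the feeding system can add organisms or let them multiply. This contribution could be large, particularly for Acinetobacter and Pseudomonas, and neither blanks nor duplicates would identify it. It is nevertheless part of the milk as handled and fed on the unit, which is what these samples describe. It would become an error only if the list were presented as the flora of milk inside the breast. Prompt freezing will limit further growth after the feed.

The supported conclusion is that Staphylococcus is the most abundant genus in the unit's milk as fed, averaging about 40% of 16S reads across mothers, followed by Acinetobacter and Pseudomonas. This is a plausible profile for expressed, stored milk. It can be set beside other hospitals' surveys, most directly those sampling milk at feeding, with the collection point, extraction method and V4 primers stated and the fresh and frozen results also shown separately. The ranking does not establish viability, absolute load or where each genus originated.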